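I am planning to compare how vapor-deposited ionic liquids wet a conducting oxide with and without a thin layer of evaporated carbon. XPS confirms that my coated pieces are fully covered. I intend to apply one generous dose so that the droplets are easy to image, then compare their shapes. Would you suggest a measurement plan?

Replace the single dose with a series, and inspect the carbon afterwards. The liquid can move the coating aside, so your XPS result cannot tell you what the droplets end up on. For 20 nm of carbon on indium tin oxide, expect openings by roughly 200 monolayers, or 100 with some liquids. These guides rest mainly on qualitative images, so find your own limit.

1. Deposit 25, 50, 100, 150 and 200 monolayers of each liquid on coated and separate bare pieces, keeping undosed references.
2. Before measuring anything, examine gaps and pinholes by SEM at 20,000–100,000× for oxide grains, withdrawn carbon and small droplets among much larger ones.
3. Test doubtful spots for AFM steps matching the coating thickness.
4. Leave out damaged regions and coating edges, and compare surfaces at a shared dose below the first damage.
5. Review roughness and the full series, since droplets may sit on a wetting layer.

Without that inspection, you would probably make carbon look more like the oxide than it is.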